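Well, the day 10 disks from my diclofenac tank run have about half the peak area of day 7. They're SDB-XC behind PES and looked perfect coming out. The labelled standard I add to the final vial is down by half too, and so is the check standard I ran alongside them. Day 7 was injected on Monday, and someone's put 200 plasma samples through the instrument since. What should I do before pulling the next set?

The instrument has probably lost sensitivity from plasma residue in the source. Your check standard halved too, so the disks aren't implicated.

- Compare diclofenac to labelled standard ratios. These should be roughly equal on your figures, so check tank concentrations and replicate scatter before calling it a plateau.
- Clean the source inlet, flush the column and inject a fresh standard against Monday's response.
- If it stays low, replace the guard column and infuse a standard. A weak infusion signal points to the mass spectrometer, and a normal one to the LC or injector.
- Once the response recovers, rerun both days together with fresh calibrants.

Pull the next set on schedule and freeze the disks, with membranes removed, if the instrument isn't ready.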